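Dear student,

Would you expect a fixed brain to report its metabolism? Fluorescent lactate sensors are supposed to need living cells, yet fly brains briefly fixed in cold paraformaldehyde retain differences between genotypes, possibly because the sensor's shape is preserved. A readout may rest on one small structure that is tougher than everything around it. Keep that in mind as we turn to your plan.

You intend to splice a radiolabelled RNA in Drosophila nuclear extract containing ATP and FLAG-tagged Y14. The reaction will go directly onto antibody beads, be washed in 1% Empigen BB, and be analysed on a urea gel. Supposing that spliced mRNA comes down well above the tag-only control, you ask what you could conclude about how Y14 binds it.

You might reason by elimination: the treatment destroys everything except one kind of interaction, so any survivor must be that kind. This fails whenever something else is unexpectedly durable. Your detergent stands where the fixative did, and a protein assembly could persist as the sensor's signal does, though by different means. You would then credit Y14 with a direct RNA contact it needn't have.

In human extracts, that assembly is known. eIF4A3 grips the RNA, MAGOH–Y14 locks the grip, and the whole exon junction complex resists 1% Empigen uncrosslinked. Y14 thus recovers mRNA indirectly, while eIF4A3 that was only recruited to the spliceosome is stripped off.

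I suspect the same in flies. Test both Y14 and eIF4A3 baits, with and without Empigen during binding and washing, and add a stalled substrate whose 15-nucleotide first exon cannot accommodate the complex. If both baits retain normal mRNA in Empigen and neither retains that control, report stable deposition, and make no claim that Y14 touches RNA.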